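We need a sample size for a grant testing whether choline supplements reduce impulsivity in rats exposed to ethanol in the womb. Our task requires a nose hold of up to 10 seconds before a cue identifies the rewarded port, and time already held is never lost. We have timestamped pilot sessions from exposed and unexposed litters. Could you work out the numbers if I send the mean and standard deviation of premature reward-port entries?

Please send the timestamps, because the outcome needs settling first. Your summary excludes occasions when a rat withdraws early but returns without visiting a reward port. These premature initiations are typically several times more plentiful than completed entries. Leaving them out could understate the very impairment you hope to treat and distort the number of animals needed.

1. Extract initiations and completed early entries as separate primary outcomes. Remove sensor flicker and extended absences using limits picked without knowing exposure, ideally checked on video.

2. Convert both to events per trial for each rat, retaining repeats and excluding correction trials.

3. Define long holds in advance, for example as over four seconds, and estimate rates and variability separately for short and long holds.

4. Simulate the proposed experiment for each outcome, including sex, litter and repeated measures. Find how many litters you need to detect the smallest worthwhile benefit at long holds, adjusting for two primary tests.

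Initiations are not guaranteed to give more power, and pilot estimates are noisy, so repeat the calculation across plausible effects and variances.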